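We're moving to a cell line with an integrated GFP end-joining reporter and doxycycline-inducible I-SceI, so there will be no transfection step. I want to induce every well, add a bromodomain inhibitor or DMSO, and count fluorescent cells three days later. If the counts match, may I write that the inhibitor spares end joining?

First find out whether your inhibitor produces green cells without I-SceI. That behavior is known for birabresib in U251 EJ2-GFP cells, and if it occurred in your line, matching counts could hide reduced repair.

Leave some wells uninduced and give them inhibitor or DMSO at the same dose for three days. Make this routine for every drug and reporter. Equal GFP-positive percentages there support your planned reading. A drug-driven increase that is sizable compared with the induced signal confounds it, in which case move the question to pre-cut, non-replicating reporter plasmids.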